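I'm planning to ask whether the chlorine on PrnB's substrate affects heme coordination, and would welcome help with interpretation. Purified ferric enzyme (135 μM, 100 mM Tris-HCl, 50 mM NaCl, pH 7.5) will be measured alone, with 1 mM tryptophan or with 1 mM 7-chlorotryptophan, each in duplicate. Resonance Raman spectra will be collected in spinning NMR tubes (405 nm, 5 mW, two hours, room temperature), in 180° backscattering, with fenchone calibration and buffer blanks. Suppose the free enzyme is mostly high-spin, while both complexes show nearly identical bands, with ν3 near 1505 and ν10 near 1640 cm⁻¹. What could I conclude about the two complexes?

Your signal starts with how much heme has substrate bound. At 1 mM ligand and 135 μM enzyme, depletion is small, and any substantial unbound fraction would retain its high-spin ν3 around 1480 to 1495 cm⁻¹. Tris is present throughout, so it cannot by itself explain the switch, and the ferric enzyme should not appreciably consume substrate without a reductant.

The heme then spends two hours under Soret excitation, which could reduce or damage it. However, 5 mW is modest, and spinning spreads the exposure across the sample. To mislead you, damage would have to convert most of both complexes into the same low-spin species while leaving the free enzyme high-spin. Bleached heme mainly drops out of the spectrum, released heme is generally high-spin, and reduced low-spin heme would put ν3 near 1493 and ν4 near 1360 cm⁻¹. Your bands fit none of these well, and comparing early and late scans would expose any drift.

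You could conclude that both substrates produce predominantly six-coordinate, low-spin ferric heme, and that the 7-chlorine makes no detectable difference to coordination number or spin state under these conditions. This is consistent with both amino groups binding the iron, although these marker bands do not identify the sixth ligand. They also do not establish equal affinity, indole orientation or reactivity.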